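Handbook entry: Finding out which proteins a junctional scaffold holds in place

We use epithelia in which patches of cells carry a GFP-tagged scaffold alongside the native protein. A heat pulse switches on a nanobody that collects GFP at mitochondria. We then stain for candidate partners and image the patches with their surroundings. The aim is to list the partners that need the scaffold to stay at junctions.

These images arise from complexes that were suddenly pulled apart and may already be reassembling. Extracting tagged molecules can disable untagged ones too, even in neighboring cells.

1. Run the experiment with and without native scaffold, and stain for its location. A normal western band does not establish function.
2. Fix as induction ends, then hourly. Released partners can return within an hour. Score polarity separately, since it may remain lost.
3. Measure cytoplasmic signal in a fixed circle clear of membranes, cell by cell outward on every side. Average per specimen and take reference cells where the profile levels off, because adjacent cells may be affected.
4. Photobleach several partners, since location can hide instability. Stable amount equals prebleach intensity × (1 − normalized recovery plateau).
5. Include heat-only, nanobody-only and uninduced controls. Check partner totals, E-cadherin and cytoskeleton to exclude degradation and damage.
6. Confirm by protease cleavage. Null mutants may show no release.

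Evidence for this dominance comes from one scaffold in one tissue, so vary your tagged-to-untagged ratio.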